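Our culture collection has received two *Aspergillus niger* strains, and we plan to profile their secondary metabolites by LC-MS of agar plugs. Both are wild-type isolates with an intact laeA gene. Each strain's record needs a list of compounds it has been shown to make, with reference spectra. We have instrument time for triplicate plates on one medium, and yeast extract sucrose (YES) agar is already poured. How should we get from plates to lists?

A peak appears when a pathway is active, its product accumulates, and enough is extracted to be detected. An identified peak therefore establishes that the strain can make the compound, whichever route switched the pathway on.

That route matters when a regulatory mutant is compared with its parent. On YES, *A. niger* makes asperrubrol, atromentin and JBIR86 even without LaeA, although it needs LaeA for them on Czapek yeast autolysate (CYA) agar. Matching peaks on YES can thus hide dependence, which makes CYA the better single medium for such a comparison.

Here both strains are wild type, and the records ask only what they can make. There is no missing regulator for the medium to compensate for. Each additional compound improves the list, so the productive YES plates are the right choice, and the usual procedure follows.

1. Products need time to accumulate, so inoculate three plates per strain and leave them for seven days at 25 °C without light. This is a practical harvest time, though it may not be best for every compound.
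2. The agar contributes peaks of its own, so incubate an uninoculated plate as a blank.
3. Metabolites lie in both mycelium and agar, so cut three plugs through the colony on each plate, and three from the blank.
4. The compounds vary in polarity, so extract with a mixture of ethyl acetate, dichloromethane and methanol. Dry each extract, dissolve it in methanol and run the LC-MS.
5. Exclude peaks explained by the blank. Match the rest by accurate mass, fragmentation and retention time, marking identifications as tentative where no standard is available.
6. Enter the reproducible compounds and their spectra in each record, together with the growth conditions.

A compound that goes undetected might still be made under other conditions, so each list describes demonstrated production on YES. That is what the collection needs.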